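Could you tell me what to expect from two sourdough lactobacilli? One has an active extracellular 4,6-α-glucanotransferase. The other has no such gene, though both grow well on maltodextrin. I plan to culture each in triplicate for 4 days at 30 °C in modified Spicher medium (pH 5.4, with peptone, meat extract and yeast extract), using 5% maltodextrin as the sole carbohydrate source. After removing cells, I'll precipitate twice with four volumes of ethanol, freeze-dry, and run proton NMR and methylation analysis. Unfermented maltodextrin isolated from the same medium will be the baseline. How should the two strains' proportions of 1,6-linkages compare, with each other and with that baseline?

Let's write the measurement as a fraction: 1,6-linkages over all linkages in the ethanol-insoluble material. The baseline shares our medium and precipitation, but it hasn't been fed on, so we should ask whether consumption alone could raise that fraction.

It could, because removing 1,4-linked glucose leaves branch points enriched. Suppose, roughly, that we start at 4%. Losing a third of the precipitable material, with every branch retained, gives 6%, and reaching 20% would require losing four-fifths. That is unlikely here. Lactobacilli mostly take up short oligosaccharides, which precipitate poorly anyway, and acidification should stop growth well before 50 g/L is exhausted. Both strains grow well, so the gene-negative one also gives us a reasonable measure of this effect.

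Methylation provides a further distinction. Surviving branch points appear as 4,6-disubstituted glucose, whereas the transferase makes linear, 6-substituted glucose, which selective consumption cannot generate in quantity. Yeast extract contributes some mannan, whose share could rise as glucan is consumed, but it is minor beside 5% maltodextrin, is present in the baseline, and yields mannose derivatives that we can distinguish.

So we expect the enzyme-positive strain to have a clearly higher proportion of 1,6-linkages than either comparison, plausibly tens of percent as a rough estimate, depending on its enzyme and the maltodextrin. We should see a stronger anomeric signal near 4.97 ppm relative to the 1,4 signal near 5.4 ppm, together with much more 6-substituted glucose. The gene-negative strain should stay at or slightly above the baseline of a few percent, with its 1,6-linkages mainly at branch points.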